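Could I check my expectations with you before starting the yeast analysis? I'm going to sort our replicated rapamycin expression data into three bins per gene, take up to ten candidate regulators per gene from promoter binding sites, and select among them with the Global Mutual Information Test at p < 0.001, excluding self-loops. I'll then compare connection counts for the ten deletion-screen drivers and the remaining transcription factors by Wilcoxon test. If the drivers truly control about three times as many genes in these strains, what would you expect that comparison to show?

Your comparison depends on how much of the true difference survives inference. The ten-candidate limit restricts the regulators entering each gene, but a factor can still collect hundreds of targets. Three bins and a strict threshold will lose weak edges, yet losing a similar fraction in both groups preserves their ratio, unless you have so few samples that most counts become zero.

The algorithm could also shape the ranking, for instance by favouring factors with common motifs or strongly varying transcripts. However, it never sees the deletion-screen labels, and you are supposing that the underlying difference is real. To erase that difference, it would have to recover driver edges at about a third of the rate of other edges. The most plausible pressure in that direction is that TOR regulates factors such as Gln3 through localisation, making their mRNA an imperfect measure of activity. That could hide individual drivers, but many other factors share this limitation, and some rapamycin regulators do respond transcriptionally. I would expect dilution of the difference more than its disappearance.

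You should therefore see higher connection counts for the drivers, probably by less than threefold and with overlapping distributions. Count outgoing edges, since these correspond to genes controlled. As a rough guide, with ten drivers against a hundred or more other factors, a driver needs to outrank a non-driver about 70% of the time to reach two-sided p < 0.05. A threefold shift with a typical within-group spread of about threefold gives roughly 75 to 80%, so a significant Wilcoxon result is the likeliest outcome, though with a modest margin.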